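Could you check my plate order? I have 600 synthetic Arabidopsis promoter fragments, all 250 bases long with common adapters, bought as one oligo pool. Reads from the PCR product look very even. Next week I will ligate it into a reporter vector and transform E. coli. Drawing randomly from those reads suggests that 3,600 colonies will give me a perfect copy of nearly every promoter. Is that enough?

Treat that as a best case. Cloning can badly skew even equal-length inserts, so allow for recovering only half. That allowance rests on limited evidence, so measure your own library before ordering.

Scrape plates holding far more than 3,600 colonies and sequence their plasmids with minimal amplification, keeping sister plates for picking. Average 1 − (1 − u·p·q)^N over all 600 promoters, where N is picks and p is plated frequency, including zeros. Pilot clones give u, the pure, readable fraction, and q, the perfect fraction. If the curve levels off too low, remake the missing promoters, because extra picking barely helps.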